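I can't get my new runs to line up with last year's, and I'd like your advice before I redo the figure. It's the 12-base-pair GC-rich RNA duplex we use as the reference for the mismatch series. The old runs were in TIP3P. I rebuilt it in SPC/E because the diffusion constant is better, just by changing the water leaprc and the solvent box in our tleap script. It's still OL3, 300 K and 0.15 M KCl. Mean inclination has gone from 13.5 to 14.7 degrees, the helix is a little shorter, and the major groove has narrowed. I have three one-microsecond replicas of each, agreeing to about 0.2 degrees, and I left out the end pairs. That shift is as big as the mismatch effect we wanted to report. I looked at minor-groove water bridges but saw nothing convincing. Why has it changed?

The shift looks real, and the likely main cause is that you changed the ions as well as the water. Sourcing leaprc.water.spce loads the Joung-Cheatham parameters fitted for SPC/E in place of the TIP3P set. That K+ has a smaller radius and a deeper well, and binds the major groove and phosphates more at the same 0.15 M. This plausibly screens backbone repulsion, narrowing the groove, raising inclination and shortening the helix together. Hydration may contribute too, which your inconclusive bridges don't exclude.

Confirm the switch in the two leap.log files or the topologies' K+ Lennard-Jones terms, and check that ion counts and box volumes match. Then count K+ within about 3.5 Å of the RNA in your existing trajectories, and compare occupancy around guanine N7 and O6 and the phosphates. More binding in SPC/E would support the ion explanation, although a narrower groove could itself attract ions.

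The deciding test is three replicas each of SPC/E with the TIP3P ion parameters and the reverse, loading the ions after the leaprc, purely as a diagnostic. If inclination and bound K+ follow the ion set, that implicates the ions, while unchanged inclination implicates the water. Average the inclination difference between ion sets over the two waters, and the rest of your 1.2 degrees is the water's share. If the swaps differ beyond replica noise, water and ions interact. None of this tells you which setup is more realistic.

For the figure, compare each mismatch only with a reference run in identical water and ions. If the series is in TIP3P, keep last year's reference, since faster diffusion doesn't itself affect equilibrium structure. Repeating one mismatch in SPC/E would show whether the effect you want to report survives the change.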